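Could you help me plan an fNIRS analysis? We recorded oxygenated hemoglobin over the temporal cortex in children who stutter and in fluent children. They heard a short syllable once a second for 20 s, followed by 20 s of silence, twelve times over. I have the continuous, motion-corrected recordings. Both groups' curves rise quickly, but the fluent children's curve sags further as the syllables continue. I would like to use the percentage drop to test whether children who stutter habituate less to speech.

Your syllables arrive a second apart, far faster than a hemodynamic response can finish. Like BOLD, oxygenated hemoglobin can dip below baseline after each response, and those dips accumulate beneath the responses to later syllables. The first peak largely escapes. Children with shallower dips can therefore have a higher plateau with identical habituation, and a percentage drop retains that difference. The silence after each block lets you check.

1. Subtract the mean of the 4 s before each block, confirming that the signal has recovered by then. Keep concentration-change units, since conventional fNIRS has no absolute baseline.
2. For each child, average 4–6 s after onset (transient), 12–20 s (sustained), and 26–30 s (offset). Confirm these windows on the curve pooled across groups.
3. Compare groups on all three and on sustained minus transient, with confidence intervals.
4. Most importantly, if offsets may differ, repeat the sustained comparison among children matched on offset. Also fit sustained ~ group + transient + offset. Either adjustment can remove a real effect that shares a cause with the dip.
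5. Simulate a syllable as 1 for one second, then −0.20 for three. Convolve it with a single-gamma filter peaking at 5 s and with your syllable train. Allow no habituation, vary only the negative amplitude to approximate each group's offset, and see whether your gap appears.

If transients match and the children who stutter have shallower offsets, the smaller drop cannot establish weaker habituation. A gap that persists with comparable transients and offsets makes your idea more credible, and both mechanisms may operate. Unequal transients suggest that initial responsiveness or gain contributes.

This approach rests on limited fMRI evidence, so inspect your own recordings for the dip and treat the simulation as qualitative. A dip may be neural or vascular, and a positive offset needs another explanation.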